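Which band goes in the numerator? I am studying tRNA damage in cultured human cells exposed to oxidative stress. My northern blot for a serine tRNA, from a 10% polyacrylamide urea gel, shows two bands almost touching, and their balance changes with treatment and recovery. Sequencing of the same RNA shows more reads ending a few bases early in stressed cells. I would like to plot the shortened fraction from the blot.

Most people would first call the lower band shortened and measure it. That may be right, but so small a length difference does not guarantee it. In starved Trypanosoma brucei, threonine tRNA without its CCA tail runs above intact tRNA on 8% polyacrylamide with 7 M urea, perhaps because some folding persists. That does not establish the direction for your tRNA or gel, so find it experimentally.

Deacylate a stressed sample and divide it in two. In one half, ligate an adapter using a splint that pairs with the complete CCA end. Omit ligase from the other. Blot both with your body probe. The band that loses signal to a larger product is intact, wherever it started. To confirm the other band, check that CCA-adding enzyme moves it to the mature position.

Also compare RNA before and after mild alkali, which removes a charging shift, and use leader or trailer probes to exclude a precursor.

If the end test agrees with your reads and recovery series, put the verified trimmed band in the numerator and divide by trimmed plus intact signal.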